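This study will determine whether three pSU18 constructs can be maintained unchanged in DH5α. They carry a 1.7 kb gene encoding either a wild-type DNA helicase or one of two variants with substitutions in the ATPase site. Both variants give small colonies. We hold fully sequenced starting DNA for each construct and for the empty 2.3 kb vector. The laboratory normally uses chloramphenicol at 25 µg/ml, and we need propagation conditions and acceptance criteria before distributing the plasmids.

The customary test is to maintain firm selection and look for insert deletions, but this overlooks a change that selection itself encourages. In pSU8-family vectors with burdensome inserts, even 25 µg/ml can enrich plasmids carrying host IS10 about 50 bp before the cat start codon. Its outward-facing promoters probably increase resistance. The insert remains intact while the backbone grows. IS10 has been reported in DH5α despite its absence from the listed genotype.

1. We will use about 10 µg/ml in plates and broth, beginning with transformation. This is the principal precaution. The concentration will rise only as far as needed to suppress untransformed DH5α.
2. We will retain starting DNA and passage distribution stocks as little as possible. A verified IS10-free host will be considered if clean stocks prove hard to maintain.
3. Each construct will be assessed separately, because a single substitution can alter susceptibility. Enzymes that do not cut IS10 will separate insert from backbone. An unchanged 1.7 kb insert with a 3.6 kb backbone will be scored as a suspected insertion, and backbones of both 2.3 and 3.6 kb as a mixture. Deletions will also be recorded.
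4. Suspected insertions will be confirmed by PCR across the cat promoter and sequencing for IS10 flanked by a 9 bp duplication.
5. Because there is little comparative evidence on dose, we will passage separate test cultures at 10 and 40 µg/ml, diluting 1:1000 daily for six days. Daily minipreps will be compared with starting DNA and with empty vector as the stable control.
6. Affected stocks will be replaced from an unaffected clone under mild selection.

A preparation will be accepted only if both fragments match the starting DNA and no enlarged backbone is visible. This criterion also applies at 10 µg/ml, where insertion remains possible.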